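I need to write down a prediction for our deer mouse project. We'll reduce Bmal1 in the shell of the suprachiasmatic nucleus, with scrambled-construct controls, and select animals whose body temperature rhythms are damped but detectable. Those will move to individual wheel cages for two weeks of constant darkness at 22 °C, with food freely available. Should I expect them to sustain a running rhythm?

We'd be selecting for a barely working clock by one measure, then testing its staying power by another. I could be fairly relaxed about that with a vigorous rhythm. A faint one may hold in one variable and slowly dissolve in the next.

Temperature is our entry test and running our outcome, so passing the first doesn't guarantee the second. Worse, two weeks might capture only the good stretch, and I'd report stability that wasn't there.

The nearest case I know is the laboratory mouse lacking Bmal1 in vasopressin neurons. Its weak home-cage rhythm usually persists, but its wheel rhythm can collapse after 10–20 days in the dark. With no known cause and inconsistent results between labs, that only tells me what to look for in deer mice.

I'll predict early rhythmic running with possible later loss, and assume no boost from the wheel. To test it, I'll ask for four weeks of darkness, continue logging temperature, and leave some animals without wheels. After confirming adequate running and rhythmic controls, I'll compare each animal's periodograms for days 1–7 and 22–28, reporting temperature and running separately.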